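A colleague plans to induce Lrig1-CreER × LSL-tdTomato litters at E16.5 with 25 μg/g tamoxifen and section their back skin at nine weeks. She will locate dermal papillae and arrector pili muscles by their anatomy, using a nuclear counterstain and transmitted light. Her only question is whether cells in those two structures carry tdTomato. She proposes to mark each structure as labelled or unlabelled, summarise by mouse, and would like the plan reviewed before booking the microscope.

The plan is sound. This cross causes trouble when someone expects an efficient E16.5 induction to stay within the upper dermis of adult back skin. Label also appears in the dermal sheath, reticular fibroblasts and occasional Sca1+ cells of the adipocyte layer. Work on layer restriction or movement between layers therefore needs every compartment scored, with never-induced mice as the negative control.

Her question is only whether cells in two anatomically identified structures carry label. She recognises each by its shape and position, and a red cell elsewhere in the dermis changes neither that identification nor the answer. Ordinary scoring will do, as follows.

1. Cut sections along the follicle axis, so that follicle bases and the attached muscles can be seen clearly.
2. Select structures using the counterstain and transmitted light before viewing tdTomato, so that bright examples aren't favoured.
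3. Identify the dermal papilla as the compact cluster of cells at the follicle base, distinguishing it from the neighbouring epithelium and sheath. Identify the arrector pili as the slanting bundle of elongated cells running from the follicle towards the epidermis.
4. Image tdTomato with consistent settings. Call a cell positive when the signal belongs to a cell inside the structure, using a short confocal stack where cells overlap.
5. Record each structure as labelled if it contains a positive cell, and avoid counting the same one again in adjacent sections.
6. For each mouse, divide labelled papillae by papillae examined, and labelled muscles by muscles examined. Report the two separately, with the counts behind them.

These steps answer what she is asking with the animals she already intends to use. She should book the microscope and go ahead as proposed.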